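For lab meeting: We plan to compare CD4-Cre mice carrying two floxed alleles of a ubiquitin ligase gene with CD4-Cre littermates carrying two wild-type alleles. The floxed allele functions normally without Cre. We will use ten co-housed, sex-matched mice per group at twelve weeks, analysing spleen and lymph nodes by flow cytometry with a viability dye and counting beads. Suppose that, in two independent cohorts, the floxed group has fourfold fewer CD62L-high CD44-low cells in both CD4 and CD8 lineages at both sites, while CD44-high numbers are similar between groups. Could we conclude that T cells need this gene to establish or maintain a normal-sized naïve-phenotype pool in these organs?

The conclusion requires that the difference comes from losing the gene, that the loss acts through T cells, and that fewer events in the gate represent fewer naïve-phenotype cells in the organs.

Both groups carry Cre, which controls for its toxicity, and the floxed allele is otherwise normal. Co-housed, sex-matched littermates and two independent cohorts make background, environment and chance poor explanations for a fourfold effect. CD4-Cre deletes at the double-positive thymocyte stage, so effects in both lineages are expected. Some deletion occurs in other cells, but that is a much less plausible source of this phenotype.

Expansion of memory cells could lower the naïve percentage without shrinking the pool. Here, however, beads provide absolute counts and CD44-high numbers are similar. Reduced thymic output, poor survival, conversion followed by death, and redistribution all remain possible, but each falls within a failure to establish or maintain the pool in these organs.

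The weakest step is equating the gate with the pool. If the ligase supported CD62L expression, mutant cells could be present in normal numbers but appear CD62L-low and CD44-low, escaping both reported counts. Were that happening in vivo, there would still be fewer cells with the naïve phenotype, which is all that is claimed. To overturn the claim, the loss would have to occur during preparation. CD62L is readily shed, but ordinary handling affects both genotypes. The artefact would require mutant-specific shedding that moves three quarters of the cells out of the gate in both tissues and both cohorts. That is remote with routine cold processing, and it would be conspicuous as a large double-low population on the very plots used for gating.

There is little risk in the conclusion as worded, and the experiment can proceed as planned. The result would support a T cell requirement for this gene in establishing or maintaining a normal-sized naïve-phenotype pool in spleen and lymph nodes.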